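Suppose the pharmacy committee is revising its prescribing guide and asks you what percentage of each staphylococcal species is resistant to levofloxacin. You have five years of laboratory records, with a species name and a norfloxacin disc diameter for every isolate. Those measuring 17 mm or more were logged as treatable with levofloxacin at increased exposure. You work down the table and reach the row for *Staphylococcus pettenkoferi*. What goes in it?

Counting the logged categories could understate resistance. This species normally gives about 36 mm, so a resistant isolate can lose more than ten millimetres, land at 22–25 mm and still pass. Go back to the diameters. Retrieve the isolates that passed with less than roughly 30 mm, measure their levofloxacin minimum inhibitory concentrations, and count confirmed values above 1 mg/L as resistant. Only then calculate your percentage. That 30 mm trigger has slender support, so check it by plotting zones against measured concentrations for this species alone.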